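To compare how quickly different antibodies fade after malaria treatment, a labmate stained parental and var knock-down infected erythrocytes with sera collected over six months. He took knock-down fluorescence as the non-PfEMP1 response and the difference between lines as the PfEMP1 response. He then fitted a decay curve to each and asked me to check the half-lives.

His non-PfEMP1 curve probably mixes both responses, making the half-lives look too alike. PfEMP1 persisting on the knock-down may supply around half its signal. He should restain using knock-down cells trypsinized gently (10 µg/mL, 15 minutes, 37 °C, then inhibitor and a wash), which reportedly leaves RIFINs intact. An untreated, matched SBP1 knockout also serves. With that background-corrected signal as T and mock parental as P, he can refit T for other antigens and P − T for PfEMP1. The evidence is slim, so he should check that binding plateaus across 0, 5 and 10 µg/mL.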